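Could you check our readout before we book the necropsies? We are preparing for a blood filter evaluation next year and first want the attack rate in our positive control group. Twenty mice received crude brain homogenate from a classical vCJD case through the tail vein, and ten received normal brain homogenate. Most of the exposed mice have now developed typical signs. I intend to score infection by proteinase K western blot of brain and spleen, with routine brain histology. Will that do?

Run the brain and spleen blots and brain histology as planned on every mouse, including survivors. Report infected animals over animals tested, with an exact binomial confidence interval.

That readout can undercount after intravenous blood products, especially plasma, or soluble infectivity, because disease may then be confined to the spinal cord or lack detectable abnormal prion protein. Your mice received crude brain homogenate from a classical case, which produces the usual disease that standard brain testing detects. You do not need to add spinal cord staining to get this group's attack rate.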